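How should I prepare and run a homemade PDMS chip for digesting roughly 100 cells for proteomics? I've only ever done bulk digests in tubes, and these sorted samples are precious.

Passivate the chip first, because bare PDMS can swallow much of your 10 to 25 ng of protein. Cure thoroughly, wash with ethanol then water, incubate with 0.1% n-dodecyl-β-D-maltoside (DDM) for an hour, and flush with digestion buffer. Avoid BSA and Pluronic, which contaminate spectra.

Load PBS-washed cells in about 1 µL of 50 mM TEAB with 0.1% DDM. Heat at 70°C for 30 minutes, cool, add 5 to 10 ng trypsin/Lys-C, and digest for two to four hours at 37°C, sealed and humidified throughout. Rinse out with 0.1% formic acid containing 0.015% DDM and inject without offline cleanup.

Rehearse with spare cells and a blank, alongside the same digest in a low-bind 384-well plate. If recovery is poor, try precoating with 0.5 wt% Lipidure-CM5206 in 1:9 (v/v) ethanol/chloroform in a fume hood, since it may barely block from ethanol alone. Dry fully and check a blank for leached polymer. If the plate wins, sort your precious samples straight into that.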